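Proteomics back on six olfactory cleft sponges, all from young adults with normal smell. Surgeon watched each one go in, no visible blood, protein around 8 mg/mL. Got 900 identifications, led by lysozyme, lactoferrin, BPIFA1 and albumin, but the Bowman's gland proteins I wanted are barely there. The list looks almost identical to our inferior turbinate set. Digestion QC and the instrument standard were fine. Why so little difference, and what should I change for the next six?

My best bet is that respiratory mucus is swamping the olfactory secretion. Olfactory mucosa is patchy and deep in the cleft, so even a correctly placed sponge probably samples mostly respiratory lining. Your leading proteins are typical of respiratory glands and plasma.

Less likely, your targets are staying on the sponge or being lost with the mucus pellet. Limited depth comes third.

Before collecting again, compare the Bowman's gland marker LCN15 per unit protein in leftover cleft and turbinate eluates by ELISA or targeted MS. Also extract a used sponge and pellet in SDS, if you kept them. Similar ratios at both sites point to sampling, a rich SDS extract points to recovery, and strong cleft enrichment points to depth, which DIA or fractionation should improve.

For the next six, switch to a small head-down lavage, which lets saline pool in the cleft. With the donor kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. After one minute, have them stand, catch the drainage, snap-freeze it and store at -80°C. It is dilute but can be about tenfold richer in LCN15 per unit protein, so concentrate it and digest equal protein amounts, alongside a turbinate sample from the same person.

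Other gland proteins may behave differently, so in the first two donors compare lavage with a cleft sponge in the opposite nostril. Use a 3 by 10 mm piece, sleeved going in and out, high and posterior for five minutes. Choose by enrichment over turbinate rather than protein yield. If enrichment is still poor, check posture, then try direct aspiration with a fine catheter, or cleft brushing if cellular proteins are acceptable.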